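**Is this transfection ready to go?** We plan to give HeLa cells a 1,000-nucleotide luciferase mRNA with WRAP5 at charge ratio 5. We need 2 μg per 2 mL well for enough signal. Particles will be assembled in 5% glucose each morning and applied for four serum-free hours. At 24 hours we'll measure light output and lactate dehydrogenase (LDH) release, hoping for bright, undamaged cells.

**Best answer:** Almost, but "each morning" fixes the age of a mixture without anyone having asked which age works best. Components sharing a tube can keep reacting or rearranging, even when cold, so early and late portions may behave differently. In cell extracts, for example, a shortened protein can disappear during a few chilled hours of a binding assay, possibly through the cell's disposal machinery, and so look like a poor binder.

Your changeable ingredient is probably unbound peptide, which may be taken up by particles or tube walls over time. You would always catch the mixture at its youngest, see perhaps 20–40% of maximal LDH release, and decide that your dose is unusable.

What no analogy could tell you is that waiting seems to help. On the sparse evidence available, these particles cause very little leakage after 30–90 days at 4 °C and still express well. So combine 3 nmol of WRAP5 per microgram of mRNA, leave for 30 minutes, sonicate for five and refrigerate for a month. Reserve unmixed ingredients for a fresh control on the same plate. Adopt the older batch if its LDH is lower, ideally well below 20%, and its signal is adequate.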